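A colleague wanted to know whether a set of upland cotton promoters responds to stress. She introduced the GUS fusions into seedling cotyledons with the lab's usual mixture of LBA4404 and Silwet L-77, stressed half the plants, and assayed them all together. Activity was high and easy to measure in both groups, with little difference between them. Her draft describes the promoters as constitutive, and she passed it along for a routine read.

That conclusion is premature, because both LBA4404 and Silwet raise wound-responsive transcription. Her control plants may already have been induced, hiding any treatment effect. She should repeat both groups using EHA105 with 0.01% Tween 20, checking the wound marker GhWRKY40 against GhUBQ7 in inoculated and untouched seedlings.

LBA4404 suits experiments short of signal, offering about four times the activity of EHA105 and ten times that of GV3101. These estimates are loosely established, so she should confirm that her weakest fusion remains detectable. Here, spare signal is worth trading for a quieter baseline.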